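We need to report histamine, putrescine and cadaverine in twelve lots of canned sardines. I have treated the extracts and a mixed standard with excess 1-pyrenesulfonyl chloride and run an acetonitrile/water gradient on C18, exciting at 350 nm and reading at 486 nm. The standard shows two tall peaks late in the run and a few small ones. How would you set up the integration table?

Allow several windows for histamine, since those small peaks may all belong to it. Putrescine and cadaverine each give one peak, but completely labelled histamine can give three, minutes apart, sharing one doubly labelled mass. A single window loses signal and risks bias.

Run each amine separately beside a reagent blank. Across the full histamine trace, mark every peak that rises with concentration and shows pyrene excimer emission. Look especially just after cadaverine, and adjust the gradient until that pair's resolution reaches 1.5, or cadaverine may read high. Then total the confirmed histamine areas for calibrants and sardines alike.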